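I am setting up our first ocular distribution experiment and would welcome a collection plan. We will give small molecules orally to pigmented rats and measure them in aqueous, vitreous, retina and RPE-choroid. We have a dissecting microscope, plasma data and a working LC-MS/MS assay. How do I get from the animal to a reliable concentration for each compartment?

Build your collection around a 90-minute formalin fix. Untreated eyes seem safer for a drug assay, but their retinas come away with pigment attached, and many drugs accumulate there. If a fraction f of your sample is really RPE-choroid at R times the retinal concentration, you will report 1 + f(R − 1) times the truth. That is about double for f = 0.01 and R = 100. Light fixation helps the layers part and loses less drug than you might expect.

1. Settle the extraction in advance. Leave 1 µM drug with 1 mg/mL melanin for two hours, pellet it, and see what each solvent releases. For stubborn binders, try 100 mM ammonium hydroxide in 4:1 ethanol:water before adding more washes.
2. Tap the eye in the orbit immediately after euthanasia to prevent collapse. Withdraw roughly 10 µL of aqueous through the cornea with a 30G syringe. Enter 2 mm behind the limbus with a 20G needle, then aspirate roughly 6 µL of vitreous using a pulled capillary with a broken tip. Freeze the fluids.
3. Enucleate, trim, and leave the globe in 2 mL of 10% neutral buffered formalin at room temperature. Keep to 90 minutes, since less leaves it floppy and more makes it fragile.
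4. Dry it, cut along the limbus, and take out the cornea, iris-ciliary body and lens.
5. Cut the cup into four and clear any vitreous. Loosen the retina at the optic nerve and ora serrata, lift it, and remove adhering pigment. Throw away badly contaminated pieces.
6. Separate RPE-choroid from sclera, omitting ciliary tissue. Weigh and extract the samples, and confirm clean separation by histology.
7. For every drug and strain, process some animals with one eye fixed and one fresh, keeping the three posterior layers combined. Express fixed concentration as a percentage of fresh, using between-eye fluid differences to judge scatter.

That last check matters because experience covers few drugs, and it still cannot exclude exchange between layers. Albino tissue may read a third to a half low. Validate eye drops and formaldehyde-reactive compounds separately, and dissect fresh if anterior tissues become your priority.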